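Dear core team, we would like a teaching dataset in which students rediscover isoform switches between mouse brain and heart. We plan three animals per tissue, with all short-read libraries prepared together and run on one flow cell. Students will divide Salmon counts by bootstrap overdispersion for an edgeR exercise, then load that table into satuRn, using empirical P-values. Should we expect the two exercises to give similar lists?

Batch effects would be most people's concern, but your libraries share one preparation and run.

The subtler issue is that the second exercise inherits the first one's preprocessing. An adjustment that brings data closer to one model can take them further from another, and tests also differ in how much replication they need.

SatuRn's list may be much shorter, even empty, with three animals. Division may also admit more false leads near its top, possibly because unequal divisors reshape isoform proportions. Students could mistake either effect for evidence against real switches.

Provide two labelled tables: divided counts for diffSplice in edgeR 4.6 or later, and raw estimates for satuRn. Expect diffSplice usually to detect more while controlling false discoveries. Other groups' results are mixed, and large tissue differences may narrow the gap, so rehearse both exercises and check recovery of established tissue-specific isoforms before writing the answer sheet.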